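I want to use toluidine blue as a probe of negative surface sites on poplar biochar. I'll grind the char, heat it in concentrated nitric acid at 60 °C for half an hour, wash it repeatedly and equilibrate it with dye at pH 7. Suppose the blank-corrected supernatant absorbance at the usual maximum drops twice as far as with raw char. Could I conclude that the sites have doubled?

**Best answer:** You would be comparing signals from liquids that may contain different things besides your probe. Whatever accompanies a substance can dampen its signal, making it seem scarcer. In one color test for cadmium binding, for example, proteins grab the indicator dye and displace its absorbance band, so released dye goes unnoticed.

Your counterpart to those proteins is soluble brown material from the char. Any dye that it hides gets credited to the surface, so you would probably overcount sites.

Nitric-oxidized biochar can shed this material even after many washes. It appears to bind dissolved dye and shifts the peak roughly 35 nm toward the red, which your blank cannot undo. Quote no uptake percentage or site ratio yet. Shake char without dye at the same dose and for the same time, centrifuge, and subtract that liquid's full spectrum from your test spectrum. Proceed only if the band's position and shape match dye alone. Otherwise, report uptake as unquantifiable by this assay.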